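Bleaching around leaf veins is meant to report a silencing RNA's passage from cell to cell. I read that plants with real transport defects can bleach anyway, probably because sap and a less affected set of channels also carry the RNA.

Drug-resistant kinase mutants have a similar difficulty. The mutation can weaken the enzyme while growth stays normal, probably thanks to a backup kinase, which confounds the test if the drug hits that too. Both readouts seem to be propped up from elsewhere.

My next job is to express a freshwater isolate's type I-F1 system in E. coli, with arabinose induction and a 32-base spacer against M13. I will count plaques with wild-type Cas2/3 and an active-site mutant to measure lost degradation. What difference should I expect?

I too would be disabling one mechanism and watching an outcome that another might sustain. Protection is my bleaching, and Cascade binding is my possible backup. I suspect I will see little difference, and could mistake that for residual nuclease activity.

The characterised I-F1 Cascade blocks M13 without Cas2/3, though I cannot assume mine does. I will first compare the guide alone, with each component and with both. If Cascade protects fully, I will measure transformation by a multicopy target plasmid against a non-target plasmid in three independent experiments. Since Cascade can partly interfere there as well, only interference above the Cascade-only strain will count towards Cas2/3.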